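Why should a reagent attack one chemical group and spare an identical one? Peroxide readily links cysteines on a protein's surface, yet pairs in the core can remain largely untouched for days. The surrounding structure probably shuts it out. Reactivity in the open is therefore a poor guide to reactivity under cover.

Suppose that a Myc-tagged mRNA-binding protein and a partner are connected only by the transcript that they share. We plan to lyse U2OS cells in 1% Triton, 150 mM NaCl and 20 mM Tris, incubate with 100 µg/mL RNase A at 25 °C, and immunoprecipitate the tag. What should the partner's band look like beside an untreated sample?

Predicting that it vanishes assumes that a substrate within a complex behaves like a free one, although covering a substrate can greatly slow its reaction. The transcript is comparable to the core cysteines, its bound proteins to the fold, and RNase to the oxidant. An open particle should lose the partner. A compact one may give two equal bands, falsely suggesting a protein-mediated association.

Such resistance does occur at this dose in 150 mM NaCl, although its prevalence is unknown and packing is only the probable explanation. That high salt can overcome it is an empirical finding, which the analogy would not supply. Run the digestion at 450 and 600 mM as well, keeping a no-RNase tube for every concentration. Calculate retention as partner/bait with enzyme divided by partner/bait without. Provided that the controls keep the partner, expect low retention throughout for an exposed bridge. For a protected one, expect a value near one at 150 mM that falls at higher salt.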